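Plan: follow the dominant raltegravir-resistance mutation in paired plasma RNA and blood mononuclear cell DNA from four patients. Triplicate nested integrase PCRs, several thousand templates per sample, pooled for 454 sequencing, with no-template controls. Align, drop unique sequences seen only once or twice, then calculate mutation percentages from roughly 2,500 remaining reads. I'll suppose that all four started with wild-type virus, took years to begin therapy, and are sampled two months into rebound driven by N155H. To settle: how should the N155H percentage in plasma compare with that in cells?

Dropping sequences seen once or twice will remove some real variants along with PCR and sequencing errors. Each amounts to less than 0.1% of 2,500 reads, so changing the comparison would take very many of them, sorted strongly by their state at codon 155. Cell DNA is more diverse and may lose somewhat more wild-type reads, narrowing the gap a little. But the main mutant and wild-type sequences will be read many times over, and the expected gap is tens of percentage points. The cut-off can stay.

Plasma virus turns over within hours and comes from recently infected cells, so two months into this rebound it should be mostly N155H, possibly close to 100%. Cell DNA is dominated by proviruses laid down over years of untreated wild-type infection, many of them defective or in long-lived cells. Two months of mutant replication adds only modestly to that archive.

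The N155H percentage should be much higher in plasma in all four patients, with the mutation a minority in cells, and possibly barely detectable there.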